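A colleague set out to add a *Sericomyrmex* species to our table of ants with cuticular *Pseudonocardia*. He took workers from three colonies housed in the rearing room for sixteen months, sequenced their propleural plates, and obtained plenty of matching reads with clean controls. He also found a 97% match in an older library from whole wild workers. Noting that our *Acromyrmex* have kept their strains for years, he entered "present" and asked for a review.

Data like these can arise without any wild worker carrying the bacterium on its plates. Cuticles can be colonized during months of rearing, which gives strong signals and clean controls. Meanwhile, gut *Pseudonocardia* can put the same 97% cluster into a whole-worker library. His two records therefore do not confirm each other, and stability in *Acromyrmex* says nothing dependable about *Sericomyrmex*.

The entry should read "unknown" until he has field cuticles. He needs newly emerged workers and foragers from several nests, preserved at excavation, with plates and guts sequenced separately and without culturing. Weak signals should be compared with blanks and with a known wild carrier. If he saved ethanol vouchers when the three colonies were dug up, he should start there, because they allow a direct before-and-after test.

Consistent detection on field plates would restore "present". Negative plates from adequate sampling would make it "absent" for that population and body site, with the rearing-room result noted as probable acquisition. Patchy detection would call for running the comparative analysis both ways. Any gut signal belongs under a separate character.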